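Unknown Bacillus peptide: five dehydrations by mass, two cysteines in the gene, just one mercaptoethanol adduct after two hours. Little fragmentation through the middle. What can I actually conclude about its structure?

You probably have a lanthipeptide with a cyclized middle and at least one reactive dehydro residue, but you can't yet assign ring type or connectivity.

Assuming both cysteines are cyclized, two lanthionine or methyllanthionine bridges would leave three alkenes, one bridge plus a labionin would leave two, and two labionins would leave one. Your single adduct fits all three, because Dhb and shielded Dha can survive two hours of labeling. The labeled residue needn't be Dha either, since a labionin, if present, may activate an adjacent Dhb within its ring. Poor fragmentation supports rings without proving that they overlap.

First check that the adduct is +78 Da and survives TCEP, since +76 indicates a disulfide. Treat fresh peptide with TCEP and then iodoacetamide, where no 57 Da gain supports both cysteines being in thioethers. Then repeat the labeling with about 50 mM mercaptoethanol at pH 8.5 and 37 °C, sampling at 2, 8 and 24 hours alongside nisin. More adducts would argue against two labionins, though a plateau at one wouldn't prove them.

The gene cluster may be your quickest clue. LanM or LanB with LanC points to ordinary bridges, while LanKC makes labionin plausible. To settle the structure, use hydrolysis and GC-MS for crosslink identity, then NMR or mutants with MS/MS for connectivity.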